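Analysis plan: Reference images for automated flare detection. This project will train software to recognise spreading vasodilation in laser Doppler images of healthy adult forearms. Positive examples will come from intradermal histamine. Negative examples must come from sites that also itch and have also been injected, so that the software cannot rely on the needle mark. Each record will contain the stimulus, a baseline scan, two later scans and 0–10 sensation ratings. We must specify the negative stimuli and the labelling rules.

Most teams would first inject cowhage extract and label all those images negative. This would fill the negative class with large flares, because cowhage is nearly flare-free only on spicules. Injection is thought to reach the deeper mechano-insensitive C-fibres that drive the axon reflex.

Candidate negatives will instead come from 50 µL of β-alanine (8.9 mg/mL) or low-concentration BAM8-22 (0.04 mg/mL) in synthetic interstitial fluid at pH 7.4. Both evoke itch while leaving most of those fibres silent. Injections, including a vehicle control, will be separated by at least 10 minutes.

For the scans at 1.5 and 3.5 minutes, we will compute area as the number of pixels exceeding baseline noise times pixel area, and retain the maximum. The initial threshold will be 1 cm², calibrated against vehicle and histamine images so that small local erythema is not counted as flare.

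Support for these stimuli is narrow, so each will be piloted before labels are assigned. Any candidate negative showing spreading flare or peak itch below 1 will be reviewed. Other doses, body sites or diseased skin will require fresh validation.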